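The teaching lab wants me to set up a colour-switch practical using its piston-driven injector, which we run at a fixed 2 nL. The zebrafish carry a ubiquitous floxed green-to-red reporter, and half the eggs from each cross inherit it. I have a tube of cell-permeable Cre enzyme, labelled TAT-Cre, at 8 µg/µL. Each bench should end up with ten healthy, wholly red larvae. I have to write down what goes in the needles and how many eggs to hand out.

The injector fixes the volume, so I must choose the mass first. It is tempting to protect beginners' embryos with a gentle 50–100 pg, as for mRNA. However, protein is not renewed by translation, and the class would see no red at all. The target is about 1 ng per egg.

The loading concentration is 1 ng ÷ 2 nL = 0.5 µg/µL. That morning I will mix 1 µL of stock with 15 µL of ultrapure water on ice. Short delivery is my main worry, since half the dose gives mostly patchy fish. If the drops look doubtful, I will load 1 µg/µL to aim for 2 ng, still well below the damaging 10 ng.

Students must hit the cell before it divides, because filling the chorion does not work despite the tag. Allowing two carriers per larva, each bench needs 40 eggs, plus uninjected and mock-injected controls.

Lots may differ, so I will rehearse first and look for even red without green on day four. Healthy but mostly mosaic larvae will mean doubling the dose.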